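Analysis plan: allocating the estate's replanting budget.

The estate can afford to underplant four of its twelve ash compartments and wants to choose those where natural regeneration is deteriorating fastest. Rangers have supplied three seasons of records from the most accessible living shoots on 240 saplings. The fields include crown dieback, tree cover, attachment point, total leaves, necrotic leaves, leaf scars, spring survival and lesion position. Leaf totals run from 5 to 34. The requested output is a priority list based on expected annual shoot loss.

The ranking will rest on ordinary branch shoots. On saplings with largely dead crowns, the accessible growth is often vigorous collar sprouts, which can have little necrosis and low mortality. Raw averages could therefore steer money away from the neediest compartments.

With a sprout fraction f, pooled mortality equals (1 − f) × ordinary mortality + f × sprout mortality. Where a third of tags are on sprouts that rarely die, losses will appear about a third too low.

1. We will classify shoots by origin, provisionally label those exceeding 20 leaves as very vigorous, and tabulate their share by compartment and crown status.
2. Deaths from girdling below the annual growth will become missing values, since the shoot's own leaves may not be responsible.
3. We will plot necrosis and mortality against leaf count and origin within plots and years. Support for the sprout effect is limited, so these graphs will test both the pattern and the cutoff.
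4. Vigorous shoots will be analysed separately, or excluded and reported if scarce. If none of n dies, we will give an upper 95% limit of about 3/n, noting that clustering raises it.
5. For ordinary shoots, linked binomial models will relate logit(necrosis probability) to crown status and cover, and logit(mortality probability) to these plus necrosis probability and defoliation. Both will include tree and plot-by-year random effects.
6. Compartments will be ranked by predicted ordinary-shoot mortality, with intervals. Saplings represented only by sprouts will be listed alongside with their crown scores, so their damage still informs the choice.
7. We will refit with vigorous shoots restored and report whether the four priorities change.
8. In future rounds, rangers will tag two branch terminals per sapling, replacing dead shoots with ordinary ones and dead saplings with symptomatic ones.

Healthy sprouts will not be taken as evidence of lasting recovery.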